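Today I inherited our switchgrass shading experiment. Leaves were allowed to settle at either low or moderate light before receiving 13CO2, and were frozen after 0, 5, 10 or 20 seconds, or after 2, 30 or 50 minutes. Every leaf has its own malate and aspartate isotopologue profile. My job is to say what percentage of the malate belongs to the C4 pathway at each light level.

I could read off the plateaus, but those are ceilings, because malate doing other jobs can gradually pick up label too. Aspartate, being almost entirely photosynthetic, should keep pace with the malate I want.

For each light level, I'll take the individual leaves frozen by 20 seconds, regress unlabelled malate (%) on unlabelled aspartate (%), and subtract the intercept from 100.

Reports disagree, and this regression is untested in dim light, where the overstatement might be small. I'll inspect the residuals for curvature and compare each result with its own plateau before concluding anything.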